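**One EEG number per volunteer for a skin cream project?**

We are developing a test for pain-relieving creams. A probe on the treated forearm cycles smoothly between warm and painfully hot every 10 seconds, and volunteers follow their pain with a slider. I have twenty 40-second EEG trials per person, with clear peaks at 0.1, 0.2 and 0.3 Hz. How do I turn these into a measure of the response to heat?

**Best answer**

Your volunteers move the slider in time with the heat. Continuous rating can add peaks at 0.2 and 0.3 Hz while barely changing the fundamental, so score 0.1 Hz alone. With the customary harmonic sum, a change in slider use could pass for pain relief.

Keep the high-pass at 0.02 Hz or lower and look for brief responses recurring each cycle, which can imitate an oscillation. Remove them identically for every cream. Smooth the trial, s0, with a 0.5-second moving mean (s1), then apply a 2-second median and a Gaussian of 1-second full width at half maximum (s2). Fourier transform s0 − s1 + s2.

Average log power over trials, and subtract the mean at 0.075 and 0.125 Hz from the value at 0.1 Hz. Confirm that scores exceed zero across volunteers and that intertrial phase coherence beats a random-phase null.

Also record identical heating without rating. Admit a harmonic only if it persists there, and measure it there. Evidence that rating spares the fundamental is limited, so your scores are provisional until you make that comparison.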